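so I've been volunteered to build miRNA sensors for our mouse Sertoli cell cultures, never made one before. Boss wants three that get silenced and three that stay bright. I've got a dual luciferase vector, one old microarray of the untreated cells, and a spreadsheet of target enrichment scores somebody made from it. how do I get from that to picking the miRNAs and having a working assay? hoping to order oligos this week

Pick by measured miRNA abundance. The spreadsheet can suggest candidates for silencing, since miRNAs with lowered targets tend to be abundant. Don't use it for the bright three, because within one array, raised and average targets both just mean no detected repression, and the miRNA may still be there. Look in GEO for mouse Sertoli small RNA-seq, shortlist five very abundant and five absent miRNAs, and check them in your cultures by qPCR. My starting bets are let-7c, miR-21a and miR-125b for silencing, and miR-122, miR-1 and miR-124 for staying bright. Oligos are cheap, so order those plus spares this week.

For each, order two oligos that anneal to give one perfectly complementary site for the dominant mature strand in miRBase, with overhangs for cloning into the reporter's 3' UTR. One site is usually enough because it allows cleavage. Make controls with the seed and central bases mutated, and sequence every insert. Check which luciferase carries the site, as it's Renilla in psiCHECK-2 and firefly in pmirGLO.

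Start with 50 to 100 ng per well in 96-well plates, in triplicate, and read at 24 to 48 hours. Normalise to the second luciferase, then to empty vector. Good silenced sensors should drop severalfold.

Sertoli cells can transfect poorly, so optimise with empty vector while you wait, and electroporate if lipids fail. If a sensor stays unexpectedly bright, cotransfect its mimic. Silencing then means the construct works and you need less plasmid or a more abundant miRNA.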